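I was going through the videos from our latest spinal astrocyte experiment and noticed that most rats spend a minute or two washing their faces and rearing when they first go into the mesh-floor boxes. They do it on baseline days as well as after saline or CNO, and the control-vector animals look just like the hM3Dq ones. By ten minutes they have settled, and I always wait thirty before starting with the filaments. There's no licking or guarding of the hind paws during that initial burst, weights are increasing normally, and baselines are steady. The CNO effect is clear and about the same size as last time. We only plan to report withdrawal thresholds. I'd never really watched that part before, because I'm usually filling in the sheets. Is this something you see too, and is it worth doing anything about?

What you're describing is normal, and I wouldn't change anything. Rats commonly rear and wash their faces after being handled and moved into a test box. They are exploring and settling down, which is what your thirty-minute wait is there for.

It happens on baseline days, after saline and in control-vector animals, so there is no reason to link it to CNO or astrocyte activation. It also ends twenty minutes before you pick up a filament. With no hind paw licking or guarding, normal weight gain, steady baselines and a reproducible effect, nothing suggests discomfort or a problem with your thresholds.

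There's no need to score the videos or add controls. Keep the same acclimation period and mention it in your methods as usual. If a rat happens to groom or rear during testing, just wait until it is still with all four paws on the mesh before applying the filament, then carry on.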